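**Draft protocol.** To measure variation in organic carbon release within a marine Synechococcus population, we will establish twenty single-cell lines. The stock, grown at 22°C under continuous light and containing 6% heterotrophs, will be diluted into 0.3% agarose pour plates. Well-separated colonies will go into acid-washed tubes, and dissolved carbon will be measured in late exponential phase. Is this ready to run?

**Comments.** The draft takes distance between visible colonies as evidence of isolation. A matrix that holds one organism still may let another travel unseen, which is probably why colonies from soft agar often remain mixed.

Here the travellers would consume the carbon you are measuring. Contaminated lines would seem to release less, and differences in their passengers could pass for inherited variation. Simply diluting the heterotrophs away recovers few clones, because lone cyanobacteria often need their chemical help. Please revise the isolation as follows.

1. Prepare 0.3% low-melting-point seawater agarose with Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate. Add 100,000 live Alteromonas per mL at 35°C, and pour.
2. Cover the set gel with a 0.2 µm polyethersulfone filter just before applying 10 µL drops at 500, 250 and 125 cells/mL.
3. Dry the drops fully under laminar flow, then seal and incubate for four to six weeks.
4. Check that the weakest drops average near 1.25 colonies, supporting single founders, and pick at least forty.
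5. Measure carbon only in lines found clean by both marine broth and SYBR staining, repeated after scale-up.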